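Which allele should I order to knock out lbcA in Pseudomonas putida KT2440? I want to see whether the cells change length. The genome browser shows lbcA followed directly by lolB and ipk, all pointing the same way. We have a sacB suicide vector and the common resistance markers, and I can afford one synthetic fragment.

Most people would order an unmarked in-frame deletion, but that can still reduce expression of the essential lolB and ipk, leaving you only wild-type colonies. Order a replacement with aacC1 pointing toward lolB, carrying its own promoter and no terminator. Preserve lolB's ribosome-binding site and start codon, counterselect with gentamicin present, and never excise the cassette. In P. aeruginosa, this orientation is recoverable, whereas the reverse and the in-frame deletion have not been. Promoter rescue and transfer to P. putida are both inferences, so check downstream transcripts against wild type.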